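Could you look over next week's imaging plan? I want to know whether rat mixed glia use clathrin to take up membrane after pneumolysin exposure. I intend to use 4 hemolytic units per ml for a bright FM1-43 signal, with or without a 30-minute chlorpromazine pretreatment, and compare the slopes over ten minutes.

Bring the toxin down to about 1 hemolytic unit per ml, where chlorpromazine does cut uptake. With stronger pneumolysin doses, the drug makes glial injury worse and fails to inhibit, so matching slopes could lead you to discard clathrin by mistake.

Include sister wells with vehicle, each agent alone and the two together. Over those ten minutes, count propidium iodide-positive cells as a share of all cells. Read those counts before the slopes. Should the mixture add damage beyond the single treatments, set its slope aside, reduce the toxin further and redo both readouts.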